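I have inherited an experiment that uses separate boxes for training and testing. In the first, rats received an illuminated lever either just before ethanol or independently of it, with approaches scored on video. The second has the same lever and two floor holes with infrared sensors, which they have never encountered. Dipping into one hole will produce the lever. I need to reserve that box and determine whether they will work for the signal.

I must reserve about four consecutive test days. An ethanol cue can look ineffective initially and reinforce poking only in certain later sessions, perhaps solely among sign-trackers, my lever-engaging rats. I will compare paired and unpaired active-minus-inactive scores across days, and sign-trackers against other paired animals. A short habituation visit cannot guarantee an opening-day effect, and blaming hole exploration would be speculation. Other laboratories commonly need just one session for food cues, with no habituation described. Given those mixed findings, I will check the timing here.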